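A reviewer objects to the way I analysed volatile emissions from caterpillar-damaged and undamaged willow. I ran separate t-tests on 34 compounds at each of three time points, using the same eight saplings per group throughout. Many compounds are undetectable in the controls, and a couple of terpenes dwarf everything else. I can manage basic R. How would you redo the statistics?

I'd replace the t-tests with one test of the whole blend, followed by mixed models for individual compounds. The reviewer has a point: 102 tests invite false positives, and repeated measurements of a sapling aren't independent.

- Prepare one row per sapling per time, with emissions per hour and per unit leaf area or mass. Fourth-root transform for the blend analysis, which keeps the zeros and stops the two terpenes dominating.
- Test the treatment effect by averaging each sapling over time and running PERMANOVA on those 16 rows, using adonis2 in vegan with Bray-Curtis distances and 9,999 permutations. Then test each time separately, with Holm correction. Using all 48 rows with free permutation would be pseudoreplication.
- Check betadisper, since differences in spread can also produce significance, and show an NMDS plot. If any samples are entirely zero, use Euclidean distances and PCA instead.
- For total emissions and regularly detected compounds, load lmerTest and fit lmer(log(emission) ~ treatment * time + (1 | sapling)), with time as a factor and 16 unique sapling IDs. The interaction tests whether the damage effect changes over time. Replace occasional non-detects with half the detection limit, check the residuals and get fold changes from emmeans.
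- For compounds mostly absent from controls, score whether each sapling ever emitted them and use Fisher's exact test. Substituting all those zeros would give arbitrary fold changes.
- Correct across compounds with p.adjust(p, method = "BH").

If the mixed models misbehave, compare each compound's per-sapling means with Wilcoxon tests and the same correction. You lose the timing, but it is easy to defend. Summing compounds into classes, such as green leaf volatiles and sesquiterpenes, also helps with sparse data.

In your response, state that the sapling is now the unit of replication, and supply means, standard errors and detection counts for all 34 compounds as a supplement.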